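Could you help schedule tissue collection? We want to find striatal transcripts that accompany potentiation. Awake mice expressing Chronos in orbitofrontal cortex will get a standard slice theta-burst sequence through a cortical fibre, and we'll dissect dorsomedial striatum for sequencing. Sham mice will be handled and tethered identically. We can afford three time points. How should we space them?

Handling stress is the usual fear with transcripts, but your shams will share it.

Before choosing times, notice that they all count from an event you are inferring from another preparation. A method can stop working in new surroundings, and a downstream assay won't announce the failure. Your light may switch on activity-dependent genes without strengthening anything, and you would publish them as markers of potentiation.

Slice protocols succeed in some awake preparations and fail in others, with no known explanation for the differences between labs. In yours, the limited evidence points to no appreciable change after theta-burst or 5 Hz, and strong depression after five minutes at 60 Hz.

So book a recording pilot first. Measure evoked responses for 30 minutes on each side of theta-burst, against mice receiving test pulses alone. Include a 60 Hz group, which should confirm that you can detect a change. If potentiation appears, place your collections along its measured course. If only depression appears, study that or try other protocols before paying for sequencing.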